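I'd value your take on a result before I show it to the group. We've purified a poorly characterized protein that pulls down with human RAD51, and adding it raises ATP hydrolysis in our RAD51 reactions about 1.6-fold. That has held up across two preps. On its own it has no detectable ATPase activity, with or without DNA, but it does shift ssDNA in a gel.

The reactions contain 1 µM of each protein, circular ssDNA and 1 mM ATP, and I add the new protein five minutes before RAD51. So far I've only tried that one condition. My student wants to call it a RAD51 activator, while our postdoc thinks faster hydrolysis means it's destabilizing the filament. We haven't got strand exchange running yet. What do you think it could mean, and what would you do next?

My first guess is that your protein helps RAD51 cover more of the DNA, perhaps by melting secondary structure as RPA does. Faster filament turnover is also plausible, as is direct stimulation. ATPase alone can't separate these: SWI5-SFR1, for example, raises hydrolysis while stabilizing filaments.

Check your DNA concentration too. On circles, RAD51's rate can peak near three nucleotides per monomer and then fall. If you're well above 3 µM nucleotides, your protein could raise the rate just by occupying spare DNA. For the group, I'd say it "increases ATP hydrolysis in this condition."

I'd do the following, in order:

- Titrate DNA from 1 to 30 µM nucleotides, with and without your protein. A peak that moves to more DNA without getting higher suggests sequestration.
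- Compare your circles with poly(dT) and no DNA. Losing the effect on poly(dT) points to secondary structure, while stimulation without DNA suggests direct action on RAD51. Include a matched storage buffer control, since salt changes RAD51's rate.
- Titrate the protein from 0.1 to 2 µM, adding it before or after RAD51, with DNA at 3 µM nucleotides. An effect that saturates well below 1:1 suggests action at nucleation or filament ends.
- Challenge filaments on labeled ssDNA with excess unlabeled DNA, with and without your protein. Faster RAD51 loss would support your postdoc. Since both proteins bind DNA, a biotinylated oligo on beads with a RAD51 blot is easier to interpret than a gel shift.

Then set up oligo strand exchange, using limiting RAD51 so there is room to see the stimulation your student predicts. Try both magnesium and calcium, because calcium stabilizes filaments by itself and could mask your protein's effect.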